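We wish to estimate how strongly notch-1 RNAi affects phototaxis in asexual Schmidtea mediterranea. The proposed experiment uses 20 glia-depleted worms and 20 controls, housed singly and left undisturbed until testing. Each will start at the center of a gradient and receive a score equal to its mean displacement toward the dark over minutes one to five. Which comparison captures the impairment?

A score reflects both the worm's treatment and its recent experience. Let K0 and C0 be the knockdown and control means at rest. Rested knockdowns arrive within two to three minutes, barely behind controls, so K0 − C0 is small.

Now shake both groups at 50 to 100 rpm for 20 minutes under direct light, without warming, and promptly measure K1 and C1. Controls remain normal, whereas knockdowns are delayed or fail. The impairment missed at rest is therefore

D = (K1 − K0) − (C1 − C0).

Calculate each worm's change, including those that never arrive, and compare the two sets of changes with a two-sample test. A negative D means that knockdowns deteriorated more.

Since a second run also involves repetition, calculate D for extra worms retested without stimulation. If it is similarly negative, investigate handling before crediting the challenge. If it is near zero, report a challenge-induced defect, probably from glial loss. If glial depletion independent of Notch reproduces it, make that attribution firmly. Otherwise, retain Notch inhibition in other tissues as a possible contributor.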